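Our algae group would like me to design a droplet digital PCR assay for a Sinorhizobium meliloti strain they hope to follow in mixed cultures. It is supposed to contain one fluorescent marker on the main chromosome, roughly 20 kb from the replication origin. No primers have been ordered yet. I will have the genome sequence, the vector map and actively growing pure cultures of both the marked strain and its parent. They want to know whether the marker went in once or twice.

I'll start by choosing a single-copy reference gene right beside the marker, ideally within about 10 kb, and absent from the vector and its homology arms. That distance is only a rule of thumb.

Picking any familiar housekeeping gene would be a gamble. In Treponema pallidum SS14, a single-copy locus near the origin reads one-third to two-thirds high against distant tp0574. I can't say that Sinorhizobium does the same, but if it does, one marker could pass for two. With nothing ordered, choosing a neighbor costs me nothing extra.

I'll cut the DNA to separate tandem copies while preserving the targets, compute λ = −ln(negative droplets/total droplets), and take λ_marker/λ_neighbor at equal input. Replicate parent cultures, harvested identically, will give my single-copy range from the native insertion site over the neighbor. If that ratio is clearly off, a template with equal numbers of both targets will separate an assay fault from a sample effect.

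I'll pursue extra copies if the marker repeatedly exceeds the range, and in every case I'll test for backbone and run whole-locus PCR before reporting.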